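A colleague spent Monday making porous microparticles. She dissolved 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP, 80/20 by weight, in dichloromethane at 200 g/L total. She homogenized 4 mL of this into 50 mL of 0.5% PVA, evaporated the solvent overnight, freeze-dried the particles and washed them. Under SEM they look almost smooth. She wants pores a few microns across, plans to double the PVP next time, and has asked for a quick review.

She should correct the oil volume before touching the PVP. Her 4 mL in 50 mL is an oil-to-water ratio of 8%, and this blend gives small pores or none from about 3% upward. Micron-scale pores form in a narrow window around 2–2.5%.

Her next batch should use oil volume = 0.02 × bath volume, which is 1.0 mL. She should resist cutting further to get under dichloromethane's water solubility of roughly 1–1.5% v/v. The window sits somewhat above saturation, and at 1% she should expect submicron pores.

She can homogenize for one minute at 10,000–13,000 rpm, then evaporate, freeze-dry and wash as before. She should measure pores on several particles by SEM and confirm by FTIR that the PVP is gone.

The window rests on limited imaging of one formulation series, so hers may differ. If the pores are still fine, their appearance will not tell her whether she used too much oil or too little. Batches with 0.75, 1.0, 1.25 and 1.5 mL per 50 mL will show which way to move.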